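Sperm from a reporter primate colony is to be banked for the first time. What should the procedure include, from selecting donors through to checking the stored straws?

I'd build the procedure around freezing in straws with an egg yolk and glycerol extender, with a trial freeze for every donor. These starting conditions suit macaques, so use a species-specific protocol for marmosets, whose samples are much smaller.

Choose healthy, mature males, preferably proven breeders, covering each reporter line and the colony's genetic diversity. Record pedigree, genotype and pathogen status, and confirm the transgene in sperm DNA from founders, since they may be mosaic. Obtain veterinary and ethical approval, and handle macaque material with B virus precautions.

Marmoset littermates share blood stem cells, so a carrier's wild-type twin can test positive in blood or skin. His sperm may even fluoresce, though how often is unknown. Confirm marmoset donors by PCR on both sperm and cultured skin fibroblasts, first freezing, thawing and reculturing the fibroblasts for at least five days to deplete blood cells. Retest weak or conflicting results with purified sperm.

Collect after two or three days of sexual rest. Penile electrostimulation is usual for trained macaques and vibratory stimulation for marmosets. Rectal probe collection under anaesthesia suits untrained animals, and epididymal recovery is the fallback at castration or death. Allow about 30 minutes at 37°C for liquefaction, remove the coagulum, and record volume, concentration, morphology and motility, aiming for at least 60 to 70% motile.

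Dilute gradually in TES and Tris extender with 20% yolk to a final 3 to 5% glycerol and roughly 50 million sperm per ml. Cool to 4°C over about two hours, load and seal labelled 0.25 ml straws, hold them about 4 to 5 cm above liquid nitrogen for ten minutes, then plunge. Practise on wild-type samples first.

After at least a day, thaw one straw per batch at 37°C for 30 seconds and dilute slowly in warm medium. Check motility, membrane integrity and acrosomes. Around 30% motility is a reasonable acceptance threshold, but keep poorer batches from valuable males for ICSI.

Bank at least three ejaculates per male, split between two alarmed tanks, with an inventory linking every straw to its donor and results. Set aside dedicated test straws to thaw every year or two and after any tank incident, and demonstrate fertilisation before retiring a live line.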